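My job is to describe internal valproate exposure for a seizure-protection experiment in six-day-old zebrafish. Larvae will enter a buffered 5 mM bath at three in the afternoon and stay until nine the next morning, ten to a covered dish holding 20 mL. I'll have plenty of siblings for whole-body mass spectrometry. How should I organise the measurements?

People will ask whether the fish use up the drug, but ten tiny larvae can hardly deplete 20 mL at that concentration. What concerns me is describing a whole night's process from whichever moment is convenient. Things enter a living compartment and leave again, so finding little in the morning doesn't mean there was little all along. Some stressed mice have no eggs in the upper oviduct at the usual morning check, yet have eggs lower down, probably from an early ovulation.

For me, the larva is that compartment and valproate is what passes through. If I sampled at nine and drew a rising curve to that point, I could understate the afternoon's exposure and credit any protection to too low a concentration.

With valproate, body levels can rise and then fall although the bath stays constant. I should allow for roughly 40 µM at five minutes, 125 µM at one hour and 40 µM at 18 hours, all far below the bath. Metabolism might explain this, but hasn't been shown to, and labs don't all agree on the pattern, so I'll check ours.

I'll collect at 5 and 30 minutes and 1, 3, 8 and 18 hours, one dish each, on three days. Standards in larval matrix will span 5–500 µM in tissue. Each pool gets a 15-second wash in 1% bovine serum albumin, with dip-and-wash controls alongside, and I'll fit a plateau only if the points show one.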